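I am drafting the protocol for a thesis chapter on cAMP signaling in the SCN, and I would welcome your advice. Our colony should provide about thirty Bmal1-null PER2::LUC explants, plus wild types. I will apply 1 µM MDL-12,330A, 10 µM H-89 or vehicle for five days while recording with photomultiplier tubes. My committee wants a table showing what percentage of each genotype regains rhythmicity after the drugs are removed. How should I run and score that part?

Build the protocol around two washouts separated by several days. After long exposure to either inhibitor, wild-type explants restart immediately, but most Bmal1-null explants stay arrhythmic until the second change. A table based on one washout would make recoverable mutants look permanently silenced, even with a reversible inhibitor like H-89.

1. Collect about a week of baseline from every explant and note its peak-to-peak intervals.
2. When treatment ends, put each insert into a new dish with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin. Seal it and record at 36 °C.
3. Continue for three to seven days, enough to span several of that explant's longest baseline cycles. Keep mutants that show no rhythm.
4. Make the same transfer into fresh medium again. This is the decisive step, and extra rinses on the first day have not been shown to replace it.
5. Record for a further week or longer.
6. Put wild-type and vehicle groups through identical changes. Move a separate set of treated mutants into fresh drug on both occasions, which tests whether handling by itself restores cycling.
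7. Detrend the traces and require repeated peaks, with intervals comparable to the explant's own baseline. Mutant intervals average around 18 hours and scatter by five or six, so a strict 24-hour criterion would reject real recovery. Neither a solitary peak nor a bright signal is enough.
8. Give your table one column for each washout. Only afterward should you challenge silent explants for viability or describe their suppression as persistent.

These durations are suggestions. The supporting evidence is qualitative and covers just one dose of each drug, so your two columns will be a useful check. Avoid claiming a mechanism, since lingering inhibitor and a need for stimulation by fresh medium are both possible.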